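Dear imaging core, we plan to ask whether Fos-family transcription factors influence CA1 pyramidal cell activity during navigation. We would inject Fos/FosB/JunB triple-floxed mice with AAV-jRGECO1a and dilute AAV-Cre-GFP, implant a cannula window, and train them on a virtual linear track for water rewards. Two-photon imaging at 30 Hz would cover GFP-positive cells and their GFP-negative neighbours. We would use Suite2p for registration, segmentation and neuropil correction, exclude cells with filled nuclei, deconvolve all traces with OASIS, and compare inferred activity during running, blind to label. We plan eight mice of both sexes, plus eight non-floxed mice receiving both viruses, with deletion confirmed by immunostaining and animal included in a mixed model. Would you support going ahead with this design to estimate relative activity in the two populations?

The comparison depends on whether GFP-positive cells differ from their neighbours in ways other than losing Fos, FosB and JunB. They also carry Cre and GFP, and cells that readily take up one virus may take up more of the other. Different jRGECO1a levels could alter calcium buffering and event detection, so identical OASIS processing would not guarantee equal sensitivity. However, the non-floxed mice receive both viruses and should reproduce these effects, along with any Cre toxicity. The informative quantity is how much the difference between labelled and unlabelled cells in floxed mice departs from that in controls.

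Nuclear GFP leaking into the red channel could raise baseline fluorescence or make healthy nuclei appear filled, biasing exclusions. Suitable emission filters should keep this small, and it would also occur in the control cohort. Running speed, reward and window quality are shared by intermingled cells recorded simultaneously, while sparse deletion makes a large change in behaviour unlikely.

Residual neuropil signal and recombination in apparently GFP-negative cells would tend to shrink a real difference. Neuropil correction addresses the former, and immunostaining tests whether the label tracks deletion. Neither is a likely source of a false effect here.

The remaining possibility is that deletion itself changes the fluorescence produced per spike, through calcium handling or indicator expression. Non-floxed mice cannot reveal that. It would matter greatly for a claim about absolute firing rates, but the stated aim is relative activity inferred from calcium, and nothing given points to a large change of this kind. It is an ordinary limit of the method and does not justify another experiment at this stage.

The design can go ahead as planned. The most plausible risks of a spurious difference come from viral labelling and expression, and the existing controls measure those directly. Confidence is fairly high that the study will give a useful estimate of relative calcium-inferred activity in the two populations during running.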